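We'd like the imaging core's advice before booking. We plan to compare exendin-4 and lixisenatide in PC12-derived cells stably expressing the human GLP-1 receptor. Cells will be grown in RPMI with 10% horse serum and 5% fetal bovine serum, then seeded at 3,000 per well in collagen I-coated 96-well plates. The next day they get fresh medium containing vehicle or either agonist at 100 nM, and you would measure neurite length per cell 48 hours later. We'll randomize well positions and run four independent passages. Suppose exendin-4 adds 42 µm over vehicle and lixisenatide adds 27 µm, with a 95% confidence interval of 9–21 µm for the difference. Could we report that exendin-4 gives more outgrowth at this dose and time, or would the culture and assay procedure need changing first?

Our claim is limited to one dose and one time, so we should ask what could produce a 15 µm difference without one treatment really giving more outgrowth.

Two days in 15% serum raises the question of peptide survival. With native GLP-1 we would worry about DPP-4, but both of these agonists share the exendin N-terminus that resists it. Lixisenatide's lysine-rich tail might encourage sticking to the well, but abundant serum protein competes for those surfaces, and 100 nM is far above the concentrations at which both typically activate the receptor. Modest losses should matter little. Even if exposure or receptor desensitization differed over 48 hours, that would help explain the outcome of adding 100 nM without making our statement false.

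Could the culture conditions obscure the response? Serum keeps PC12 cells dividing, and lowering it often favors differentiation. However, both agonists face the same medium, and in the supposed result both add length over vehicle, so the assay has room to show an effect. Crowding could distort tracing and the count per cell, but 3,000 cells in a typical 0.32 cm² well is sparse, and these cells usually divide slowly enough to remain so over three days. Collagen I is a standard substrate for them and is common to all groups.

Randomization deals with plate position, and four independent passages give us real replication. Taking the interval as calculated across those passages, 9 to 21 µm clearly excludes zero. It would not establish greater potency or maximal efficacy, but we are claiming neither.

We can book the experiment as designed, with good confidence. Given those results, we would report that exendin-4 produced 15 µm more neurite length per cell than lixisenatide (95% confidence interval 9 to 21 µm) at 100 nM after 48 hours in these cells and this medium.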